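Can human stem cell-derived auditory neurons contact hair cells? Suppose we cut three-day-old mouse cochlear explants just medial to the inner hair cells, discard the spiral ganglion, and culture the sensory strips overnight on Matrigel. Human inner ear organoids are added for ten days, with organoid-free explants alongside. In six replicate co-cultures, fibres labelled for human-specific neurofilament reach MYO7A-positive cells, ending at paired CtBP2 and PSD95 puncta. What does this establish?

Consider first what the cut does to the mouse cells. Afferent fibres lose their cell bodies, begin fragmenting within hours, and should largely disappear over the next few days. To mislead you, they would have to persist for eleven days and also bind a human-specific antibody. That is unlikely, and the organoid-free explants check both cross-reactivity and leftover PSD95 puncta.

The inner hair cells sit close to the blade, and some may die. However, neonatal hair cells can survive denervation and this length of culture while retaining ribbons. Damage would reduce the available targets, so it could explain a failed experiment but would hardly create human fibres ending at paired puncta. The survivors are cultured, relatively immature cells, and may be more receptive than those in an adult deafened ear.

A growing human axon might also meet a human hair cell, since inner ear organoids can make their own, and MYO7A labels both species. This would matter if you scored cells within the organoid or in a merged, disorganized boundary. The mouse strip's rows normally make it recognizable, so contacts traced into those rows are unlikely to be confused. Use a human nuclear marker wherever the boundary is unclear.

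With contacts located in the strip, the result establishes that human organoid-derived neurons can grow to denervated mouse hair cells and form contacts with the molecular arrangement of afferent ribbon synapses. Six co-cultures and the organoid-free comparison make that a sound anatomical conclusion. It does not yet show transmission, or distinguish auditory from vestibular neuronal identity. Showing function would require stimulating the hair cells and recording glutamate receptor-dependent responses in the human neurons.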